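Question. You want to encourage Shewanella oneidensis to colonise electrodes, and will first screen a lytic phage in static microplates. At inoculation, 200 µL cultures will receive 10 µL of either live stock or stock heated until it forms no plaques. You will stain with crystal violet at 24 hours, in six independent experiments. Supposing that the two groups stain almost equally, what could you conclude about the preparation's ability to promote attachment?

Model answer. Surviving phage in the control is the obvious concern, but the heated stock forms no plaques.

The real limitation is that the only yardstick is itself an intervention. If a mock treatment moves the outcome in the same direction as the real one, the gap between them closes. In rat glaucoma work, a sham suture lying flat around the eye can slowly raise pressure, probably by tightening, which makes the real operation seem less damaging.

Here the heated stock is the sham. Equal staining could mean that neither addition promotes attachment or that both do, so a useful preparation might be wrongly discarded. One could conclude only that heating made little difference.

Heat-inactivated stock can itself increase Shewanella biofilm, masking stimulation and exaggerating removal. The cause is unknown and findings vary among laboratories, so this needs checking. Include wells given 10 µL of plain medium. Within each experiment, use blank-corrected means to calculate 100 × (treated − medium) / medium, once for live stock and separately for heated stock.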